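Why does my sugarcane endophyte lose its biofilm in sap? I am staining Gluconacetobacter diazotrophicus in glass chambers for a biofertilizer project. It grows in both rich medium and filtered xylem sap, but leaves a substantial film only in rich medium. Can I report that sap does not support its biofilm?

Not yet, because bare glass lacks the cellulose-rich vessel wall, and cells growing in sap may simply wash off. Coat chambers with carboxymethyl cellulose–dopamine conjugate (20 mg/mL, plus 20 µL of 1 M NaOH per mL) overnight at 37°C, then rinse three times. Compare stained area on coated and untreated glass in both media, subtracting cell-free controls because the coating may take up dye. Coverage in sap can increase severalfold. The evidence is slim, so let that comparison decide for your organism.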